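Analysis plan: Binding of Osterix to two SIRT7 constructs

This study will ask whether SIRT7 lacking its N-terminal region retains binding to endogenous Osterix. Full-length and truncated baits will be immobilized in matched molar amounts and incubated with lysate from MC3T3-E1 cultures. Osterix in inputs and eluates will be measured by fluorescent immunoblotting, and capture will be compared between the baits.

Each eluate band arises from Osterix that leaves the cell in a state the bait can capture. Untreated MC3T3-E1 cells yield little on SIRT7 beads, whereas cells given nicotinamide before harvest yield Osterix that is captured. With routine lysate, both baits could look negative whatever the truncation does.

**Material.** Living cultures will receive nicotinamide, initially at 10 mM for 24 hours. This condition comes from primary osteoblasts and will be adjusted in a small pilot. Vehicle cultures will run alongside.

**Binding.** Reactions will contain 500 µg of lysate and 30 µg of full-length bait, its molar equivalent of truncated bait, or tag-only resin. They will incubate overnight at 4°C without added NAD⁺ and receive five washes.

**Calculation.** Captured fraction will equal bait signal minus tag-only signal, divided by the same lysate's input, corrected for loading. Inputs will be measured separately for each treatment.

**Interpretation.** Weak capture from vehicle cultures will not be scored as loss of binding. The primary comparison between constructs will use pretreated lysate.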